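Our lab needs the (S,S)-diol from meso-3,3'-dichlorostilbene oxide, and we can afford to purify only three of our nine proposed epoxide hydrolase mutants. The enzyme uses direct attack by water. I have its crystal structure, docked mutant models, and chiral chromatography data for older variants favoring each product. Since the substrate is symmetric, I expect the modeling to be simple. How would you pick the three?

The usual screen counts near-attack conformations in molecular dynamics, but with aryl groups on the attacked carbons it can err by roughly 10 kJ/mol in either direction, enough to reverse a strong preference. It misses clashes and ring conjugation that develop as the bond forms. More sampling cannot supply them, and symmetry does not cancel them, because the chiral pocket holds the two rings differently.

Compare the two transition states instead:

1. Extract 300–350 atoms covering substrate, water, catalytic residues and pocket lining. Protonate according to the mechanism, cap with hydrogens and fix selected edge atoms.
2. Locate the reactant complex and both transition states with B3LYP-D3(BJ)/6-31G(d,p), trying different chlorophenyl orientations.
3. Correct 6-311+G(2d,2p) single-point energies with zero-point and SMD terms (dielectric constant 4) from the optimization level.
4. Take ΔΔE as the unwanted transition state's energy minus the wanted one's, giving ee ≈ tanh(ΔΔE/2RT).

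This approach is only lightly validated, so confirm first that it gets your older variants' directions right. Then purify the three with the largest positive gaps and reasonable barriers, treating their predicted ee as approximate.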